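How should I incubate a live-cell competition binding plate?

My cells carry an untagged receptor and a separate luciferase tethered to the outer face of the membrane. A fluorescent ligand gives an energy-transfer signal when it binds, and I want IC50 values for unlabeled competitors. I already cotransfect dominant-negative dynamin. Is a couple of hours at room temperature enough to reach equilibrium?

It may be, but you also need surface receptor density to hold steady. Dominant-negative dynamin blocks a route into the cell while leaving outward traffic open. At β2-adrenergic receptors, your conditions make small amounts of the inverse agonist ICI118,551 increase BRET before larger amounts displace the tracer, so a sigmoid gives an unreliable IC50. Spending those two hours on ice removes the hump.

That behavior is documented for just one pair, and receptor externalization is an unproven explanation. Several receptors, including AT1 and EGF receptors, give ordinary curves at room temperature. Test yours as follows.

1. Incubate matching plates for two hours, one iced and one at room temperature, with tracer-free, tracer-only and saturating-competitor controls.
2. Add substrate and read quickly, unwashed.
3. Plot 100 × (sample − tracer-free)/(tracer-only − tracer-free).
4. Look for a repeatable excursion above 100%, without trimming points or forcing the plateau.

If chilling eliminates it, work cold. If it survives, check for optical interference using cells without transfected receptor. Fit only monotonic curves, make sure the IC50 holds with longer incubation, and state the temperature, which can affect affinity.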